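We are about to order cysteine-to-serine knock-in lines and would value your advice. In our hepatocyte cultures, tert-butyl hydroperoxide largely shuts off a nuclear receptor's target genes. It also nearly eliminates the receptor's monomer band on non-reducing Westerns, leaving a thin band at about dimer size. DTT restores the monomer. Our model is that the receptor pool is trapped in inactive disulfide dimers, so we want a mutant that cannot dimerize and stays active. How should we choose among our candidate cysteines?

Before ordering, find out how much receptor is in that upper band. Your model needs it to be the majority, yet most could remain monomeric, with a reversible modification keeping the antibody from binding. Adding DTT to lysate would restore the band either way. You could then make a mutant that abolishes a minor complex and leaves the main oxidized population untouched.

A diagonal gel resolves this by delaying reduction until after separation.

1. Incubate stressed and unstressed cells with 100 mM N-ethylmaleimide for five minutes, then lyse.
2. Add ladder to the samples to trace the diagonal, and run duplicate non-reducing lanes slowly. Transfer one set and determine the fractional monomer loss, L.
3. Cut out the other set and reduce it. Begin with 500 mM DTT for 15 minutes at 65 °C, and vary the concentration to establish maximal recovery.
4. Set each strip across a new gel, cover with reducing buffer, run, and immunoblot.
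5. At monomer height, quantify the diagonal spot, D, and all spots originating from larger species, C, on one unsaturated scale.
6. Estimate the complexed share as F = C/(C + D). Hidden monomer is roughly L − F, provided unstressed receptor was all detectable monomer.
7. Verify that reduced lysates contain equal receptor, that peroxiredoxin 1 dimers fall below the diagonal, and that reduced samples give similar signals with and without N-ethylmaleimide.

If F is large, sequestration remains plausible. Screen transiently expressed mutants for a lower F and preserved activity before making lines. If D dominates, choose primarily by activity under stress, since losing the upper band may have little bearing on function.

Treat F as rough, because large complexes can be underrepresented. The case for masking rests on qualitative observations of a single protein, with the modification unidentified, so let your receptor's own gel guide the purchase.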